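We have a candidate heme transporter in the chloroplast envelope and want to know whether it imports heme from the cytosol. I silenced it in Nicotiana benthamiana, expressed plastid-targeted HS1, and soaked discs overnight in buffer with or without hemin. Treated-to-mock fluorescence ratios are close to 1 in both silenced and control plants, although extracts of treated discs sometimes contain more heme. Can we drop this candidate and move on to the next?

The usual approach treats external hemin as a supply of cytosolic heme, but that supply may never arrive. Without surfactant, even cytosolic sensors can stay flat, probably from poor uptake. Your extracts may simply contain surface-bound hemin, so keep the candidate.

First, establish that cytosolic and plastid HS1 work in age-matched leaves of both backgrounds. Boost heme with 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for 24 hours in darkness. Deplete it with 0, 125, 250 and 500 µM gabaculine for 24 hours. Relative to mock, summed EGFP divided by summed mKATE2 should fall and rise, respectively. Mitochondria should follow too, whereas nuclei make poor controls because they barely react.

Next, test hemin beside ALA using the cytosolic sensor, since outcomes vary between labs. If only ALA works, delivery is the likely obstacle. Require any new delivery method to shift the cytosolic ratio against matched vehicle before comparing plastid import.

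ALA cannot itself demonstrate import, because the resulting heme is made inside plastids.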